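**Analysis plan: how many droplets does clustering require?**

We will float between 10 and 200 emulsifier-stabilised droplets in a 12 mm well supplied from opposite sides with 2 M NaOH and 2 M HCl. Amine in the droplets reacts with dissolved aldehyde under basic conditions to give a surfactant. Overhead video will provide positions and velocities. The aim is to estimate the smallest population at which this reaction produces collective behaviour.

**Outcomes.** Clustering will be the fraction of droplets in lasting contact with a neighbour. Circulation will be described separately, by its pattern and by velocities averaged over 120 s. We will not merge them into one activity score. Under such feeds, one emulsion of this type forms twin vortices without any product, yet clusters only when product can form. Counting coordinated swirling could thus give a threshold unrelated to the reaction.

**Conditions.** Every population size will be run complete, amine-free and aldehyde-free. All runs will start with 160 µL at pH 2, receive 90 µL/h per feed and lose 180 µL/h through a perpendicular outlet. The incomplete mixtures will also show how much contact comes from crowding alone.

**Attribution.** Vortices that remain without product will be treated as background. A marked loss of speed in both incomplete mixtures will count as a product contribution, and a loss in one as an effect of that precursor.

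**Threshold.** We will report the smallest population whose clustering reproducibly exceeds that of both matched omissions.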